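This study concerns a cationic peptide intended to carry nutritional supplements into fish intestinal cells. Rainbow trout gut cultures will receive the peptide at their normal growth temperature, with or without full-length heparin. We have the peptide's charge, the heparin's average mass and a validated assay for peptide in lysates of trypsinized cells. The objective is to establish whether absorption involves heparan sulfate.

Titrate heparin through both peptide excess and binding-site excess before fixing replication. Center the series, in µg/mL, on peptide µM × heparin kDa ÷ peptides bound per chain, estimating that capacity from their charges. Extend at least threefold higher for competition.

One dose could mislead because scarce long chains sometimes inhibit but sometimes multiply uptake severalfold, probably through endocytosed aggregates. That behavior is known at 37 °C and needs checking in trout cultures. We will attribute increases to aggregates only if light scattering detects particles, 4 °C reverses the effect and short fragments give no boost.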